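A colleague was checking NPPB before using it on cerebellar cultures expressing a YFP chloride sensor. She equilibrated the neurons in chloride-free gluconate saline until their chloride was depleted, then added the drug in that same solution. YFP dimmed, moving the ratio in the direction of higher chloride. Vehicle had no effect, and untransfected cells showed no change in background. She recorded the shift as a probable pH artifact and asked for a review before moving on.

Most people would reach first for a pH indicator, and that is the right move here. Protons quench YFP, so acidification looks like a chloride increase.

In ordinary saline, that reading could be premature, because a blocker can depolarize neurons and pull chloride inward through pathways it leaves open. That requires chloride outside the cell. Her neurons were depleted, and both the bath and the drug solution were chloride-free. No voltage change could produce chloride influx, so recording membrane potential would not help decide this question.

She should proceed with the routine artifact check. She can load a spectrally separate pH indicator, repeat the drug and vehicle applications, and compare the time course of any acidification with the dimming. A pH calibration of the sensor in the same saline will show whether the change is large enough to explain it. If it is not, she should check whether NPPB absorbs the excitation light or otherwise disturbs the optical signal.

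Her notebook entry can stand, and the shift should not be reported as chloride accumulation.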